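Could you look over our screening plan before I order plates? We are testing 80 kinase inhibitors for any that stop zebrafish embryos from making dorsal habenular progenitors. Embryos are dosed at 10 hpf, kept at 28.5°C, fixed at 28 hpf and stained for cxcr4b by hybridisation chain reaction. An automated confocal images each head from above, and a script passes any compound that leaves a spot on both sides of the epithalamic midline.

Counting paired spots at 28 hpf would pass the very compounds you want. Those spots are mainly pineal projection neurons, which can persist when habenular progenitors never form. Habenular signal at that age is absent or confined to a few left-sided cells.

Fix at about 36 hpf instead, allowing extra time where a drug slows development. Accept a plate only if essentially all stage-matched vehicle controls show habenular signal.

Add HuC/D antibody and a nuclear dye. Have the script outline the pineal by anatomy, since HuC/D labels neurons in both structures, and then measure each flanking habenula separately. Check its outlines by eye, and use retinal cxcr4b to verify staining.

Retest hits with brn3a at 48 hpf, leaving the tectum out of the measurement. Losing both habenular markers supports an early progenitor defect, while reduced brn3a alone suggests a later one. You would need further stages and assays to separate failed specification from delay or death. These timings rest on few embryos, so try them on an untreated plate first.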